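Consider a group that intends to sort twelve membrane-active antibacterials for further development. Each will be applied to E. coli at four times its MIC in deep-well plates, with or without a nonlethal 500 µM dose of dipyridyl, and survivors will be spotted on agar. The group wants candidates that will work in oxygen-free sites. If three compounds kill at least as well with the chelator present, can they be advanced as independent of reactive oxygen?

This screen uses an additive to imitate the absence of something, and selects whatever the additive fails to stop. Such a rule collects two kinds of hit: those that do not need the targeted process, and those in whose presence the additive misbehaves. Here the shortlist could include an oxygen-dependent compound that merely interacts badly with chelation.

The possibility is real, since dipyridyl can add to the radical signal, DNA breakage and killing produced by a membrane-active compound while being nonlethal itself. Published outcomes are mixed, with protection for several agents, so each candidate must be examined individually. As yet, the three are unclassified.

The group should retest them and their solvent at 0, 250 and 500 µM dipyridyl in three independent cultures, recording counts and HPF radical-probe fluorescence. Failed rescue becomes informative only once the co-treated signal is shown to fall. The deciding comparison is chelator-free killing with and without oxygen, using anaerobic starters, purged medium and an obligate aerobe as a no-growth control. Compounds that retain their killing there should advance.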